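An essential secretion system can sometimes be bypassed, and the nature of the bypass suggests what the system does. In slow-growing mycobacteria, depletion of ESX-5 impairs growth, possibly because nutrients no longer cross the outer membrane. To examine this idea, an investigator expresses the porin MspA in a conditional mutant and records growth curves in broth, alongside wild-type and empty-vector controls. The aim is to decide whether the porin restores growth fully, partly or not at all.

The broth should contain neither added copper nor added zinc. Standard 7H9 supplies roughly 4 µM of each, and either can inhibit the porin-bearing mutant, making complete rescue appear partial. A recipe lacking only copper therefore still misleads. Iron is tolerated and may be included if growth is poor. Because wild type expressing MspA is unaffected, the informative control is the unrepressed mutant, in which a porin-dependent lag points to metals. This behaviour is known from a single M. tuberculosis strain on glycerol, so investigators should check their own by restoring each metal separately at its 7H9 concentration.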